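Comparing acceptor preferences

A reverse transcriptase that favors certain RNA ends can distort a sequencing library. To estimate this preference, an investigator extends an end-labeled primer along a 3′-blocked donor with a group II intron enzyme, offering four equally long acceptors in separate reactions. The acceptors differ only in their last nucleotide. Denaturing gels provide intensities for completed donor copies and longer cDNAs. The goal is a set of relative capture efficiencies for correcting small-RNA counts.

Raw intensities can flatter poor acceptors and understate preferences. Products of the expected size may come from entry at another blocked donor's end or interior, or from free primer initiating at template ends.

First sequence every longer region, using acceptor-independent amplification. Weight each intensity by the share of reads in which a properly primed, complete donor copy enters acceptor. Divide the sum by the total signal containing such donor copies, switched or unswitched, and only then compare acceptors. Because this weighting is unvalidated, check it against a no-acceptor reaction.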